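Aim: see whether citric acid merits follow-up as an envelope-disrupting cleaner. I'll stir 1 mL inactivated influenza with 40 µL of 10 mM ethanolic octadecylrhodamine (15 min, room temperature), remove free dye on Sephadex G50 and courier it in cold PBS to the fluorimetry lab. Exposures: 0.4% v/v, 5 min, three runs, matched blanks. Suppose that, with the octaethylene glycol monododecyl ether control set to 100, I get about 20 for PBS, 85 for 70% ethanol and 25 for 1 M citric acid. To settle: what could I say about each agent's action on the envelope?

Let's start with what makes the signal rise. The dye is quenched while crowded in the envelope and brightens when it disperses. Taking 0.4% as the virus suspension added to each agent, we subtract the PBS baseline and divide by the 80-point range. Ethanol gives about 81% of the detergent response, and citric acid about 6%.

Could the acid be destroying envelopes while dimming the dye? At 1 M we are at roughly pH 1.5, and hiding complete disruption would take about a fourfold loss of brightness. But octadecylrhodamine is an ester, so it lacks the free carboxyl group behind much of rhodamine B's pH dependence, and extensively protonating its chromophore takes stronger acid. Five minutes is also too short for appreciable hydrolysis. We might see a modest change in brightness, but fourfold is unlikely. Adding detergent to the acid sample afterwards would confirm that the signal can still rise.

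Could ethanol's reading just be a solvent effect? Ethanol does alter the dye's brightness and can extract it, so we shouldn't translate 81% into a fraction of virions destroyed. However, the rise from 20 to 85 is too large for a brightness change alone to be likely, and 70% ethanol extracts envelope lipids along with the dye.

So we can say that 70% ethanol extensively disrupts the envelope within five minutes, while 1 M citric acid causes little or no disruption, with 25 against 20 too small a gap to build on. These numbers would not justify following up citric acid as an envelope-disrupting cleaner at this contact time. It could still inactivate influenza by irreversibly changing haemagglutinin's conformation, which this assay on already inactivated virus does not measure.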